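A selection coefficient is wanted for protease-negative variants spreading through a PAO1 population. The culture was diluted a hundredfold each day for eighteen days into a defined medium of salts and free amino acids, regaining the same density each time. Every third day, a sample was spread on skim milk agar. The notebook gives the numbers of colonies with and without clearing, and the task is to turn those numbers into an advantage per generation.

Begin by deciding whether clearing separates the relevant types. In a culture fed intact casein, halo formers can include both true cooperators and rpoS mutants that live off shared aminopeptidase, so treating them as one cooperative class misleads. Here the amino acids are already free. No cell needs another's proteases to eat, and the two recorded classes answer the question as posed.

Let A be the abundance of nonclearing cells and B that of clearing cells. Dilution reduces both by the same factor and cancels from their ratio. If their log growth differs by a constant s per generation, then after g generations

A/B = (A₀/B₀) × exp(sg).

Random plating samples this ratio, so colony counts a and b give

ln(a/b) ≈ ln(A₀/B₀) + sg.

Each hundredfold regrowth contributes log₂(100), or about 6.64, generations. Fit a binomial logistic regression of the nonclearing fraction against g, starting when the variants have become established. Its slope estimates s. Check the residuals for curvature, which would suggest that the advantage changed during the experiment.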